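When does "no change" mean that nothing has changed?

Interferon makes cells coat parasite-containing vacuoles with defence proteins. A kinase that reduces this coating can seem inactive after a routine, heavy dose of interferon, possibly because there is too much protein for it to handle. Its effect emerges near the lowest effective dose.

Yeast deliver certain proteins to peroxisomes using the carrier Pex7. They have so much spare carrier that a transport mutant can look healthy until Pex7 is lowered.

Both tests seem to supply more than the response needs, which would let a real loss go unseen.

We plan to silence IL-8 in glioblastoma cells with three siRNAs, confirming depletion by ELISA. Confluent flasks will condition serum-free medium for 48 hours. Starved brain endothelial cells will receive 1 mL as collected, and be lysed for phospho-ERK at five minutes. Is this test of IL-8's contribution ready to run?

Here too, one strong input is being trusted to reveal a partial loss, which it cannot do if the remainder drives a full response.

| Part | Vacuoles | Yeast | This plan |
|---|---|---|---|
| Generous supply | Induced protein | Pex7 | Undiluted medium |
| Interference | Kinase | Mutation | Knockdown |
| Readout | Coating | Import | Phospho-ERK |

Residual IL-8 and other secreted factors probably saturate the response, so a good knockdown could make IL-8 look irrelevant.

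The plan needs a titration first. Test control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, continuing until the signal falls. Fix a dilution just below the plateau and well above baseline, then use it for both control and knockdown media. For this pairing, start near 1:20, or 50 µL plus 950 µL of serum-free medium.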